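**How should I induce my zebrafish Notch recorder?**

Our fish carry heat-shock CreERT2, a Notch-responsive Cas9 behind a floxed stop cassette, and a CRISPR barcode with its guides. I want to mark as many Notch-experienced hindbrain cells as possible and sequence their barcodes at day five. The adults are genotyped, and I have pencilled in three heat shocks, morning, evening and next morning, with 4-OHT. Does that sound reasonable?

**Best answer:** Three spaced shocks barely beat one, which edits roughly a fifth of barcodes. Frequent pulses can reach about four fifths without noticeably increasing deaths, although deletions grow.

At 8 hours post-fertilization (hpf), give 35 minutes at 37°C, then 10 µM 4-OHT overnight. At 24 hpf, put embryos singly in PCR tubes with 100 µl of that solution. Thermocycle 16 times through 25 minutes at 37°C and 45 at 28.5°C, refreshing the drug after cycle four. Around 48 hpf, give four more hours of 4-OHT in dishes, then wash. Evidence is limited, so sequence single-shock siblings alongside.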